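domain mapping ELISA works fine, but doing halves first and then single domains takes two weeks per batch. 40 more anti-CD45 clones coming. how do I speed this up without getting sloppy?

Drop the sequential rounds and test every clone against the full ectodomain, both halves and all single domains at once. The halves then support the domain calls and catch epitopes spanning a junction. This is also safer, because an antibody can miss a half yet bind a domain within it, though how often is unknown.

- Make and check all the antigen up front, enough for 40 clones plus repeats, and freeze single-use aliquots.
- Screen at one antibody concentration, around 1 µg/mL or supernatant at 1:5, in duplicate. With eight antigens including an irrelevant tagged protein, that's 640 wells, or about eight 96-well plates with controls.
- Coat overnight at 1 to 2 µg/mL and run the next day, keeping each clone on one plate.
- Include an anti-tag coating check, a secondary-only control and previously mapped clones, ideally one per domain.
- Set your calling rules beforehand, and titrate only weak or conflicting clones. Treat a positive domain with a negative parent half as a lead, and confirm it by deleting or swapping that domain in the full ectodomain.

With proteins in hand, the screen should take about a week including repeats. If antigen is tight, use half-area plates so you can still test every domain.

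Clones that bind only larger pieces are best resolved with adjacent domain pairs. For any that bind cells but none of your proteins, check isoform coverage, since CD45RA, RB, RC and RO epitopes depend on splicing and often on glycosylation.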